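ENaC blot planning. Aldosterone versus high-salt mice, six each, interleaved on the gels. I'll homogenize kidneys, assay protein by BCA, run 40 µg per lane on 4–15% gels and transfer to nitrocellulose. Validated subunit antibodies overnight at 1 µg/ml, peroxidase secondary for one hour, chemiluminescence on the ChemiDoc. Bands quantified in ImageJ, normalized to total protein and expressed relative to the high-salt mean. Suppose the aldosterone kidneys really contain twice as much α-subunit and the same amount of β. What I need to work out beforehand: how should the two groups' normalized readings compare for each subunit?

The comparison depends on band signal tracking the amount of subunit, so I would first consider saturation at 40 µg. If the membrane, antibody, substrate or camera were near its limit, a doubling would be compressed, and an unchanged β could be uninformative. To turn twofold into something like 1.3-fold, though, the response would have to be quite flat. That is a familiar problem for abundant proteins such as actin, but ENaC is scarce in whole kidney and 40 µg is an ordinary load for detecting it. Because every lane carries the same total protein, incomplete membrane binding should also affect both groups similarly. The ChemiDoc flags saturated pixels, and total-protein normalization avoids relying on an overloaded housekeeping band. Mild compression is possible, but I would not expect it to change your conclusion. A pooled sample at 20, 40 and 60 µg would confirm the working range.

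The other consideration is that aldosterone promotes proteolytic processing of α. Some signal therefore moves from the full-length band at roughly 85–90 kDa to a fragment of about 30 kDa with an N-terminal antibody, or about 65 kDa with a C-terminal one. Measuring only the full-length band could understate the total increase to the extent that the cleaved share rises. Your gradient gel retains these species, so you can measure the specific bands separately and sum them. The β-subunit is not cleaved in this way, although you should include any slower, maturely glycosylated form in its measurement.

With the high-salt mean set to 1 for each subunit, expect the aldosterone group to read about 2 for α and about 1 for β. Aldosterone should not appreciably change the total-protein denominator, and differences in antibody affinity cancel because each subunit is compared with its own control. The plan should recover the real pattern.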